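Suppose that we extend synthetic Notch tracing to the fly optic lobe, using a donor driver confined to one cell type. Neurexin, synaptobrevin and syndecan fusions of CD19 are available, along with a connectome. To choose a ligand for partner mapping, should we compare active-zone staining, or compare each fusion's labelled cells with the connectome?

Ligand expression in unintended cell types is the usual fear, but the confined driver settles that.

The staining option judges performance by a proxy, and proxies can pass when the real requirement fails. An additive may steady a thawed protein's light scattering although almost none remains soluble. Here, tidy staining could similarly hide indiscriminate signalling and inflate the partner list.

Use the connectome. In the antennal lobe, well-enriched neurexin fusions can label non-partners, probably at nonsynaptic contacts, whereas synaptobrevin and syndecan can be selective. Results elsewhere are mixed, so test all three in this circuit. Express the receptor in known partners and in adjacent cell types receiving no donor synapses, and confirm its presence in both. Accept a fusion only if partners respond and non-partners remain at driverless background.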